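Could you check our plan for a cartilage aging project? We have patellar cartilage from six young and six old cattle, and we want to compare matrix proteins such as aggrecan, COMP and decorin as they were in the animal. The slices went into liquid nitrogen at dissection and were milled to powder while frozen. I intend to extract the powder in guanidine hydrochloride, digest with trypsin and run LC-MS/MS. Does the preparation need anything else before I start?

Your plan is suitable. Cartilage needs light fixation beforehand when you want native cellular proteins from chondrocytes that would otherwise spend hours alive in collagenase, responding to their release. Your slices were frozen at dissection and will go straight into denaturant, so that response has no opportunity to occur. Crosslinking could only make your matrix proteins harder to extract.

Keep the powder frozen while weighing equal portions. Extract in buffered 4 M guanidine hydrochloride with protease inhibitors for 24 to 48 hours at 4°C, then centrifuge. Reduce and alkylate the supernatant, and remove the guanidine by ethanol precipitation of the proteins before adding trypsin. Mix young and old samples within each preparation batch and randomize their injections. Compare normalized log2 intensities with the animal as the replicate, applying a Benjamini-Hochberg correction.

Save the insoluble residue, which holds most of the fibrillar collagen. Extractability can change with age, so analyzing that fraction will help you interpret any protein that appears depleted in the older cattle.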